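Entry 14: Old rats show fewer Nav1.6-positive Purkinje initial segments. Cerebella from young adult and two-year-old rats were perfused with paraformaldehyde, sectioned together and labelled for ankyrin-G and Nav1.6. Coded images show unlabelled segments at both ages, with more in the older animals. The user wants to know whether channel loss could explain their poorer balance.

**Possible cause:** Fixation or a weak antibody can leave existing channel unseen. The ages may be affected differently despite identical handling.

**Action:** Withhold even the phrase "reduced Nav1.6" until you have stained glyoxal-fixed tissue with a better antibody, piloted on young rats. This can erase an apparent deficit. Identify segments by the enclosing Kv1.2-positive pinceau, avoiding the ankyrin-G clutter of the granule layer. Compare the percentage of those segments positive in each rat.

**Check:** The approach rests on mouse tissue, so verify that both ages have pinceaux and that nearly all young segments label.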